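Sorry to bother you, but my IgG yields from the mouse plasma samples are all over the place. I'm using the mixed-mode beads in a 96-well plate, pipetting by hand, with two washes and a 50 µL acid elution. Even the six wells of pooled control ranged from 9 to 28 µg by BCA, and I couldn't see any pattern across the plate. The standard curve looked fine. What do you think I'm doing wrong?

My best bet is uneven bead handling, since beads settle within seconds and are easily aspirated. In order, I'd fix these:

1. Bead amounts may differ. Remix before every dispense, use wide-bore tips, and aspirate slowly, away from the pellet.
2. Leftover wash can dilute and buffer your 50 µL of acid. Remove it with a fine tip, then elute twice, shaking for five minutes each, and pool and neutralize.
3. Two washes may leave variable albumin, which BCA also counts. Use three or four, resuspending fully.

First, repeat the BCA on your highest and lowest control eluates, with a matched buffer blank, and run equal volumes on a gel. Extra albumin implicates washing, while different IgG bands implicate beads or elution. Then retry six controls, aiming for a CV below 15%. If scatter persists, try a filter plate.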